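An optical instrument cannot tell its target from anything else that emits or absorbs at the same wavelengths.

In a flow cytometer, the drug trans-Ned 19 brightens cells in the channel used for green reporter protein. Negative cells cross the positive threshold, mimicking induction, unless each dose has its own reporter-negative control.

In cultures grown on dark wood liquor, bacteria can fade the medium while multiplying. The lost colour cancels some of the gained turbidity, so growth is underestimated against a blank that has no cells.

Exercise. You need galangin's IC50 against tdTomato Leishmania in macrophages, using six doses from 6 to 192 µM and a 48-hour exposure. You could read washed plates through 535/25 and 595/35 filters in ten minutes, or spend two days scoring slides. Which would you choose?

Solution. Galangin, like the cytometry drug, brings background that increases with dose. As with the liquor, cell-free blanks miss it. The surplus resembles live parasites, so the curve may never reach 50% inhibition. Dose-matched cell blanks might help, but here that correction is unproven.

Choose the slides. Flavonol aglycones can obscure this red reporter even after washing, probably through their own emission, and galangin does so from about 30 µM, putting half your doses in doubt. Stain with Giemsa, count amastigotes in 200–500 macrophages per culture, and fit inhibition relative to vehicle. Admit plate readings only where treated, uninfected macrophages show no added background.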